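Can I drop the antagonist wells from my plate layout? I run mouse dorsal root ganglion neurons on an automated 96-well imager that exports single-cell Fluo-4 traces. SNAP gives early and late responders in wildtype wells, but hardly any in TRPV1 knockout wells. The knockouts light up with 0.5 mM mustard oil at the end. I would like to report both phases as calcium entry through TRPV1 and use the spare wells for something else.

Keep those wells, because they decide the interpretation. Neurons that have never had TRPV1 can lose nearly all their slow, TRPA1-mediated SNAP response, possibly because TRPV1 activity helps maintain TRPA1. Your mustard oil dose is strong enough to hide reduced sensitivity.

Have the dispenser add 1 µM BCTC to some wildtype wells and 100 µM AP-18 to others, three minutes before a five-minute SNAP exposure. Score onsets before and after roughly one minute separately. If blocking TRPV1 with BCTC removes the early phase but leaves most of the late one, and blocking TRPA1 with AP-18 removes the late one, assign the late phase to TRPA1.

Next, sensitize half your knockout wells for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Returning late responses show that TRPV1 need not carry them, provided sensitized double knockouts stay at background and respond to ATP.

Support for this collapse is limited and results vary between labs, so run a pilot plate, exporting peak sizes as well as counts. Repeat that for each new agonist, since lidocaine and hemin, though weak, still activate many TRPV1 knockout neurons.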